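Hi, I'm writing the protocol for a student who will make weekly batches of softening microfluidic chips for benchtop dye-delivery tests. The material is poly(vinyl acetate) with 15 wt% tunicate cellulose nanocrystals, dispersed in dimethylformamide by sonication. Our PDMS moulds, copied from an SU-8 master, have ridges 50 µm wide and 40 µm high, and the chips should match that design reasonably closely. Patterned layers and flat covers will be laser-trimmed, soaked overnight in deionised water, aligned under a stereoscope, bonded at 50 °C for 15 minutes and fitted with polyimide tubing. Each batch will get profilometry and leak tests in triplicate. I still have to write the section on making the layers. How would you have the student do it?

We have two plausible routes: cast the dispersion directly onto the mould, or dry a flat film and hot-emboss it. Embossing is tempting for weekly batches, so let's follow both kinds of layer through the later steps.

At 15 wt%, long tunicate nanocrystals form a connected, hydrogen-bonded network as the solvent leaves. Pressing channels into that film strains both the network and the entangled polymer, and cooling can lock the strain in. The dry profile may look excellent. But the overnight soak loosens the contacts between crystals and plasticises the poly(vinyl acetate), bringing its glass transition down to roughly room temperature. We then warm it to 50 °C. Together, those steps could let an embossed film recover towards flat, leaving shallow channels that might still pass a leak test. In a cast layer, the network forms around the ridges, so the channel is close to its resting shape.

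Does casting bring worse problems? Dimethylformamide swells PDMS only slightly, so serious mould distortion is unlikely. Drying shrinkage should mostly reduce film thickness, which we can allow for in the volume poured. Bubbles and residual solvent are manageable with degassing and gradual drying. So casting should give a good dry layer, but have we any evidence that it stays that way? The same water and warmth that would relax an embossed film will also soften a cast one, and its walls must then hold their shape during bonding. Principles alone do not tell us whether they will.

Experiments on this material point to an answer, though the evidence is still thin. Films that are only cast, dried and peeled look excellent on the profilometer, yet keep only about half their depth or less after soaking and bonding. Hot-pressing the dry film before it leaves the mould makes it stiffer and stronger, and the channels survive much better despite starting slightly shallower. The reason is uncertain, though densification may contribute. Since the channel was formed by casting, this does not depend on forcing a pattern into flat film.

I would have the student cast the degassed dispersion and vacuum-dry it at 60 °C for a week, staggering batches to keep the weekly schedule. Each film, covers included, should then be pressed on its PDMS between PTFE sheets at 90 °C for an hour, and peeled only when cool. No pressure is established, so start low and section a bonded chip to confirm that the depth is reasonably near 40 µm.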